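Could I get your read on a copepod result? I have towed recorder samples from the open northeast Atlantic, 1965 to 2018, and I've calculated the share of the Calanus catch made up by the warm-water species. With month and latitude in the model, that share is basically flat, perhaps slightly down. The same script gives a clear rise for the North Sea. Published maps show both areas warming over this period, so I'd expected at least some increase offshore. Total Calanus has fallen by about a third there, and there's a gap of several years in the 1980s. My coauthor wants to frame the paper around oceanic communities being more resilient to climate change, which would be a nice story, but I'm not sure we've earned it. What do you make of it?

I don't think you've earned resilience yet. A flat share while total Calanus falls by a third implies that the warm-water species has declined too, and that is hard to call a resilient community.

My best bet is that your offshore samples haven't experienced the warming on those maps. In the open northeast Atlantic, sampled temperatures can stay flat or fall while the region warms, even after adjusting for month and latitude. Shelf samples tend to track their region better. Route drift is a plausible cause, since a modest shift toward colder water can cancel decades of warming.

Match HadISST to each sample's position and month, then fit temperature against month, latitude and year, both for those values and for the full regional grid. Compare the year slopes and their intervals in each region. If they disagree, your trend describes the sampled locations and can't show resilience to regional warming.

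Routes may have changed across the gap, and latitude won't correct for a shift in longitude. Plot longitude against year, refit temperature and share using only grid cells sampled both before and after the gap, then fit each period separately. If little overlaps, fall back on the best-sampled route. Real variability matters too: the subpolar Atlantic cooled into the early 1990s, warmed, then cooled sharply around 2014 to 2015.

Next, the offshore area may not be where you'd expect replacement. Assuming this is C. helgolandicus against C. finmarchicus, the North Sea sits near their thermal crossover, where modest warming shifts the ratio a lot. Offshore you may be pooling cold water dominated by finmarchicus with southern water dominated by helgolandicus, which also favours the shelf edge. Map the share by decade and see whether the transition zone moves. Plot share against temperature for both regions. If they follow one curve, exposure or starting temperature explains the contrast. If offshore stays flat across temperatures where the North Sea shifts, you have a real difference in sensitivity.

I'd do the temperature checks first, then model each species' abundance with a GAM including a joint latitude and longitude smooth, season and year. Use stages V and VI for the denominator, since younger Calanus aren't separated by species. Check the offshore trend's confidence interval too, allowing for samples clustering within tows and years, and test the regional difference directly.

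For now, I'd offer your coauthor "Calanus declines along offshore routes without the species replacement seen in the North Sea". If that survives the route check, it's a good paper.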